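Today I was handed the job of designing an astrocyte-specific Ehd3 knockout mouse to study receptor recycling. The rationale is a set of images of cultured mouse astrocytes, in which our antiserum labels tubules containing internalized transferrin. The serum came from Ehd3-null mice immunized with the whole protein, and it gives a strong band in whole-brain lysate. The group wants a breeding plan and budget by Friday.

I recommend measuring EHD3 and its three paralogs in our astrocytes before funding any breeding. I will blot them beside brain, with purified standards, because whole-brain expression cannot establish what astrocytes contain. Null mice can still raise antibodies against their own EHD1, which also occupies recycling tubules. If EHD3 is scarce here, those images may well show EHD1, and we would delete the wrong gene. I will also repeat the staining after verified knockdown of each, and proceed if the signal depends on EHD3.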